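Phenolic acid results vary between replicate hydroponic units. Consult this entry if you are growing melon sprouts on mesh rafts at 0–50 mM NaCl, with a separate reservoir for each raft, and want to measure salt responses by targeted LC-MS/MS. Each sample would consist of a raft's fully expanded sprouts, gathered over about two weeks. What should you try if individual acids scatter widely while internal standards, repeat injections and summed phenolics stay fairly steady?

Look at the harvest records before adjusting the instrument. Melon sprouts that finish expanding a week late average some four times the hydroxycinnamic acids of early ones and only a quarter of the hydroxybenzoic acids. The sum moves much less. Samples containing different proportions of the two will therefore disagree on any detector, and salt itself can increase the late proportion.

To check, assay early and late sprouts from the same unsalted rafts individually, per unit dry mass. A gap shows that the mixture matters in your system, without revealing what produces the gap.

Reinjecting a mixed extract cannot recover the two values. The suggested fix, not yet validated against pooled sampling, is to collect two samples per raft. Pick at full cotyledon expansion, about a week apart, and count, weigh and extract each pick alone. Log its date and share of the harvest.

Include cohort and its interaction with salt in the model, since a compound can rise in just one cohort. Treat raft as a random effect, and make every salt comparison within a cohort.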